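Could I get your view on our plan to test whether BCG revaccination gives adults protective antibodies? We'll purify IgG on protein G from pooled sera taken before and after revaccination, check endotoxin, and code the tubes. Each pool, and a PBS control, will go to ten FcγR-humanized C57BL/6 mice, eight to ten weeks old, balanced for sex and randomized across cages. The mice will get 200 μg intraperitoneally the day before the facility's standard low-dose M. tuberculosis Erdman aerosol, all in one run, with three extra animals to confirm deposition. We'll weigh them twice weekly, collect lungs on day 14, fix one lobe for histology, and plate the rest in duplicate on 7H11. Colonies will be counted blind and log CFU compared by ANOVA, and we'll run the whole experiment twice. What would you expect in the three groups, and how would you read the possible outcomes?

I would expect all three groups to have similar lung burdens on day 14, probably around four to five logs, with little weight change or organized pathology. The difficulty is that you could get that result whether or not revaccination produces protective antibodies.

Will the PBS group in this particular strain carry enough bacteria by then for a reduction to show? Four to five logs is a wild-type figure, and an engineered line needs its own baseline. Reasoning stops there, and the rest comes from limited experimental evidence in these mice. Their lung counts tend to run low at two weeks even without treatment, then become roughly normal by four. The cause is unknown and colonies may differ, but your controls risk being too low to reveal a benefit. A small untreated comparison with wild-type mice from the same aerosol would expose a marked lag.

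I would harvest around day 21, a reasonable default, and give a second injection on day 10. Because 200 μg of total IgG may contain little specific antibody, compare the pools by ELISA first. If the post-revaccination group falls below both others in both runs, that supports induced protection. Equal reductions suggest pre-existing or nonspecific activity, while three equally high burdens mean no detectable protection at this dose.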